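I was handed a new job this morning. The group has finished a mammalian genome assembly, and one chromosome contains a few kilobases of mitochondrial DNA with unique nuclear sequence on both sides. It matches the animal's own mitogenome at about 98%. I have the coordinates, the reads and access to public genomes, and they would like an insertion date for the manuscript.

I could convert that 2% into years, but the flanks only vouch for location. Assembly may have written mitochondrial bases over an old copy, and if the real identity is 90%, I would be about fivefold too young. So first I'll find the same flanks in independent assemblies and align each interior to one doubled mitogenome. Finding the insert there isn't enough, because I need the identities to agree. They usually do. If mine stands several points higher, or stands alone, I'll rebuild it from flank-anchored long reads before offering any date.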